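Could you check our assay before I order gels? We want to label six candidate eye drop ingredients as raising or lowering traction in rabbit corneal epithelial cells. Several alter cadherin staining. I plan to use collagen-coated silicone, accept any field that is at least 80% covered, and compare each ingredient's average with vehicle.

Split that acceptance range, because it could average opposite effects into nothing. Vehicle traction may drop to roughly a third upon closure, passing below treated cells that stay level. Choosing one coverage would hide that reversal too. It isn't established for cornea, so test vehicle and each ingredient at both 80% and 100%, with equal culture and dosing times, in at least three independent runs. Compute ln(ingredient/vehicle traction) separately for each state and estimate their difference with a confidence interval. Before labeling anything, graph absolute traction against coverage to identify which group shifts.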